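Anyone modelling a plant's range might assume that low scores for forest, grass and crops mean little of each. Yet land cover layers merged from several maps also give low scores where those maps conflict, so poor classification can pass for habitat avoidance. Whatever contributes to an index can masquerade as its intended subject.

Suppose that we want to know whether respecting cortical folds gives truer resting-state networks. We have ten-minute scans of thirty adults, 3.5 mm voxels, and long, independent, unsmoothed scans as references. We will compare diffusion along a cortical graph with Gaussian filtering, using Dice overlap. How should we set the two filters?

These filters can differ in strength as well as shape, and an index that responds to both will blend them. Strength enters Dice as map conflict enters land cover. If blur costs overlap here, the weaker filter will seem more anatomically faithful.

At equal full width at half maximum, the graph filter is the weaker, because it reaches fewer voxels, especially on coarse grids. Run both at 3, 6, 9 and 12 mm, and include no smoothing. For each setting, filter unit-variance white noise and take the median grey matter 1/variance as the effective voxel count. Add Gaussians matching the graph's counts, and plot Dice against count. A shared curve means that averaging suffices as an explanation, whereas a higher graph curve supports an anatomical benefit.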